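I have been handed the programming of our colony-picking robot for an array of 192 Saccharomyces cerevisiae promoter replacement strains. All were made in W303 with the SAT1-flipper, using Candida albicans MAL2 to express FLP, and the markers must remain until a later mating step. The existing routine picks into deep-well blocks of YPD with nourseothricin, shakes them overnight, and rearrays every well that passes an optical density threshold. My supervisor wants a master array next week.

That threshold could reject good strains. Deep wells are still selective broth, where S. cerevisiae carrying this cassette grows poorly. Leaving out the drug would let marker-free cells build up, because MAL2 allows some FLP expression even on glucose. I will have the robot pin onto rectangular YPD agar plates with 10 or 75 µg/mL nourseothricin, after checking which dose stops the pinned parent while transformants grow well. Following two to three days at 28–30 °C, it can rearray directly from those colonies. The master will stay on selective agar until mating.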